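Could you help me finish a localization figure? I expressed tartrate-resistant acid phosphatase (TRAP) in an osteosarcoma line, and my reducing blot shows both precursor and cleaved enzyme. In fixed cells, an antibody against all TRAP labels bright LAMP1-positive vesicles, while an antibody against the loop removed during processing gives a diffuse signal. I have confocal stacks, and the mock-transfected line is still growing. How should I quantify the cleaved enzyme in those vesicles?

First find out whether you get the same picture without cleavage. A blot unfolds TRAP, but in fixed cells a closed loop or a binding partner could hide the epitope. Subtraction would then count vesicular precursor as cleaved enzyme.

Check on a reducing blot that your mock line contains precursor but no detectable cleaved TRAP. If so, stain and image both lines identically with both antibodies, using at least three independent cultures.

For each stain, calculate 100 × standard deviation / mean pixel intensity in each cell's cytoplasm, using summed stacks and excluding the nucleus. This measures how punctate it is. Also calculate Pearson's correlation with LAMP1 in three dimensions, then compare the gap between antibodies across lines.

If the mock cells show the gap too, or cannot serve as the control, report "TRAP lacking an accessible loop epitope" and leave the form unassigned. A gap found only alongside cleavage supports your reading, which you should confirm by blotting isolated vesicles. Masking is inferred from limited evidence, so also check antibody specificity in knockout cells.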